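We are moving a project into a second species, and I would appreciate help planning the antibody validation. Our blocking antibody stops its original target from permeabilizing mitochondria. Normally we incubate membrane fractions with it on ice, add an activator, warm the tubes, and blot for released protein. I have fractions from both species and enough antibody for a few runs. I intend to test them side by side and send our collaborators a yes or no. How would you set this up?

Add a set of tubes in which antibody and membranes meet at assay temperature before any activator is present, and base your answer on those. An ortholog may bind too slowly in the cold to be protected, even while your original target is fully blocked. Your usual warming comes too late, since activation can remove the epitope and release cannot be undone.

Split each species between ice and warm pre-incubation. For a 30 °C assay, try 0.1 mg/mL antibody for 30 minutes. Save an aliquot for native gel shift, then activate the remainder. Carry along equally warmed tubes without activator, with and without antibody, to confirm that the membranes tolerate the treatment.

Look for binding and inhibition to increase together. Should inhibition be incomplete, allow more time until binding stops rising, and after that increase the dose.

Tell your collaborators the conditions along with the verdict, and call any negative tested only on ice inconclusive. This behavior is documented for just one antibody, so your own gel matters. Warming will achieve nothing if the epitope is missing.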